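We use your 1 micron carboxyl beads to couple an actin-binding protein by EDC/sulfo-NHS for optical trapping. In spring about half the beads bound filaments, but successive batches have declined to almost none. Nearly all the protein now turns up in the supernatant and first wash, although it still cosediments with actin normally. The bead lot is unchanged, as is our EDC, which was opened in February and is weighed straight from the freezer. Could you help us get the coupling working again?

Your EDC has most likely hydrolyzed. Opening the bottle cold lets moisture condense on the powder, so it loses activity with each use. That fits the gradual decline and the healthy protein left in the supernatant. Please replace it, along with the sulfo-NHS if that was handled the same way. Let both warm for 30 minutes before opening, then store single-use dry portions with desiccant, keeping the EDC at -20 °C.

For the next batch, wash 1 mg of beads twice in 50 mM MES, pH 6.0. Activate in 200 microliters with about 5 mg/mL each of EDC and sulfo-NHS, dissolved immediately beforehand, for 15 minutes at room temperature. Wash twice quickly in cold MES, then add 20 to 50 micrograms of protein, or your spring amount, in HEPES or phosphate at pH 7.2 to 7.5. Rotate for two hours, quench with 50 mM Tris or glycine for 15 minutes, and block with 1 mg/mL BSA. If the beads clump, bath sonicate briefly before adding protein.

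To confirm the cause, run new EDC, old EDC and no EDC side by side, and compare the supernatants with the input on a gel. Only the new EDC should give clear depletion beyond the control. A gel is best because released sulfo-NHS interferes with A280 and BCA readings. Fresh reagent may give more active beads than you had in spring, so titrate the protein again if you need single molecules.

If new EDC doesn't help, check the buffer pH and look for competitors. Tris, glycine, azide or carrier protein in your protein stock can be a problem, as can acetate or citrate during activation. Desalting removes the small molecules, but the stock must be free of carrier. Then try coupling BSA as a control. If that also fails, try an unopened bottle of beads and send us the lot number. Streptavidin beads with lightly biotinylated protein would keep you trapping in the meantime.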